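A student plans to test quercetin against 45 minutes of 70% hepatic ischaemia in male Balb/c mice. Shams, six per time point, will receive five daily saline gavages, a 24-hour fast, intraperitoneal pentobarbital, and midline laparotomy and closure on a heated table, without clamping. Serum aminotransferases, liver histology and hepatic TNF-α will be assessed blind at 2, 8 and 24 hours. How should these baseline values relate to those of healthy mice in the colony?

Clamping deprives hepatocytes of oxygen, and reperfusion then generates oxidants and activates Kupffer cells. The result is TNF-α production, neutrophil recruitment and necrosis, with aminotransferases commonly reaching thousands of units per litre. Sham livers remain perfused, so this sequence never begins.

Could anaesthesia and laparotomy injure the liver by themselves? Substantial damage would require something like prolonged hypotension, hypoxia or rough handling of the lobes, which is unlikely during simple opening and closure in a warmed mouse. Cutting abdominal muscle may raise enzymes modestly at 2 and 8 hours, particularly AST, and surgery causes a slight cytokine response. These shifts are small beside the roughly tenfold to hundredfold enzyme rise after ischaemia, and the clamped groups share them.

Sham values should therefore be close to those of healthy colony mice at all three times. Expect ALT roughly in the tens of units per litre, AST somewhat higher, low hepatic TNF-α, and intact lobules without necrosis or appreciable inflammation. Fasting will deplete hepatocyte glycogen, which should not be scored as injury.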